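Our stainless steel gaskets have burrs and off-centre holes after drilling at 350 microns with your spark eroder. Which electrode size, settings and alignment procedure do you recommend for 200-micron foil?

For a finished 350 micron hole, start with a 300 micron tungsten or copper electrode and low spark energy. The spark gap typically adds 20 to 50 microns to the diameter. Burrs usually mean excessive energy or poor flushing, while off-centre holes suggest a bent electrode or an optical offset. Exact settings depend on the unit, so treat these as starting values and test on scrap foil.

1. Pre-indent the foil to your working thickness, typically 150 to 180 microns for protein crystals at modest pressures. Mark its orientation in the cell, degrease it and clamp it flat with good electrical contact.

2. Dress the electrode tip square and leave only 2 to 3 mm protruding. If it rotates, check under the microscope that runout is below about 10 microns.

3. Burn a shallow mark in scrap and set the crosshair on it. Then centre the flat floor of the indent on the crosshair, without reclamping the electrode. If there are no alignment optics, lower the tip close to the indent and view it from two perpendicular directions.

4. Make the electrode negative and choose the lowest energy that cuts steadily. On a capacitor-discharge unit, try 80 to 100 V and 1 to 5 nF.

5. Cover the site with fresh dielectric approved for the machine. Feed slowly and retract every few seconds to clear debris. Repeated shorting means the feed is too fast or the fluid is dirty.

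6. Continue 200 to 300 microns past breakthrough to reduce taper, then make a finishing pass at minimum energy.

7. Remove any remaining lip with a fine reamer, avoiding the sealing faces, and sonicate in ethanol for five minutes.

Drill three test holes first, aiming for centring within 15 to 20 microns. A consistent offset indicates misalignment, whereas scattered or oval holes indicate runout or loose clamping. If burrs persist, drill a pilot with a 250 micron electrode before finishing, or have the gaskets laser drilled.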